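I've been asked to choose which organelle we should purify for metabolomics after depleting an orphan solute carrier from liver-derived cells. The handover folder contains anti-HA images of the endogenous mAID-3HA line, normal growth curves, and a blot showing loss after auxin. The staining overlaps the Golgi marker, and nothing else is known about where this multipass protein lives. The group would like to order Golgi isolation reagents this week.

I could end up purifying the wrong organelle. A degron can hold most of a carrier upstream while enough arrives to sustain growth. How often this happens in mammalian cells is unknown, so I'll check before ordering. I'll make a matched 3HA-only knock-in, co-stain both untreated lines with compartment markers, and compare each compartment's share of background-subtracted signal. If they differ beyond clonal variation, I'll follow the small tag, verify it at another position, and purify that organelle. The degron line can still provide depletion once rescue and independent knockdown support it.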